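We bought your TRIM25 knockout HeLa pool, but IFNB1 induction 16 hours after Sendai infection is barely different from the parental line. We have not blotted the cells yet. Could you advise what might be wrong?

The first thing to check is how much TRIM25 remains. A knockout pool contains some unedited cells and in-frame edits, and these can sustain the response. Please blot an early passage beside the parental line, looking for the band at about 71 kDa. Loading parental lysate at 100%, 50% and 25% will help you estimate the loss. If substantial protein remains, sequence across the guide site and send us both results with your lot number. Isolating clones is the usual way to obtain a complete knockout.

The infection conditions may also be hiding a difference, because a strong Sendai dose can saturate the response by 16 hours. Try your current dose alongside tenfold and hundredfold dilutions, and measure IFNB1 at 4, 8 and 16 hours. Include RIG-I or MAVS siRNA to confirm that the assay can detect reduced signalling. Wild-type Sendai might still mask a partial defect, so also try a second RIG-I stimulus, such as transfected 5′-triphosphate dsRNA.

If TRIM25 is absent, that control works and both stimuli give normal induction, your result may well be real. Although TRIM25 is often described as an activator of RIG-I, it can be dispensable in human cell lines, with Riplet (RNF135) being the essential ligase. Normal induction therefore does not by itself mean that the editing failed. If you mainly need cells that cannot induce IFNB1 in response to Sendai, a RIG-I or MAVS knockout is the more dependable choice.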